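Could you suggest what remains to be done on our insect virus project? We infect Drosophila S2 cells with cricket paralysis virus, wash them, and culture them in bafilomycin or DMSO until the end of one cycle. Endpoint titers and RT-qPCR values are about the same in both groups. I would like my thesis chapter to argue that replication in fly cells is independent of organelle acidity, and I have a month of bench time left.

Spend most of that month changing the hour at which cells first meet the drug. Cells that reach peak replication after hours of exposure may respond differently from freshly treated ones, so normal yield can conceal a sensitive period. The evidence for this is narrow and concerns ammonium chloride, so your system needs its own test.

First, chart one synchronized cycle in your S2 cells. Then assign parallel wells to receive your usual dose after the wash, just before RNA climbs, halfway up, at the top and on the plateau. Crowd extra starts around the climb, because an hour can matter. Pair each with a DMSO addition and use one harvest time.

Plot log10(drug/DMSO) for titer and RNA against starting hour. Freeze a sample at every addition to tell stalled accumulation from loss, and confirm neutralization with a pH probe.

If the plot dips, repeat with ammonium chloride and compare vesicle pH at that hour under long and fresh exposure. Argue for independence only if it stays near zero despite verified neutralization.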